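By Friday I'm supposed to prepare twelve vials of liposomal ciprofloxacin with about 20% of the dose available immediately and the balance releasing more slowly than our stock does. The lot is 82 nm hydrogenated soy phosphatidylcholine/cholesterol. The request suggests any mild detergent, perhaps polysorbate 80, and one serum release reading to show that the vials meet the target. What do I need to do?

I'll add 0.1% polysorbate 20, with sucrose at four times the lipid weight, wait half an hour, and freeze in liquid nitrogen. Freeze-thaw roughly halves early release, and the detergent mainly contributes a burst, here about a fifth. Polysorbate 80 is out, because bench experience shows it agglomerates lipid even with sucrose. One reading would disguise my burst as fast release, so after thawing I need percent free drug in serum at zero and thirty minutes. I'll document the burst as R0, the first reading, and the rate as 100 × (R30 − R0)/(100 − R0), where R30 is the second.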